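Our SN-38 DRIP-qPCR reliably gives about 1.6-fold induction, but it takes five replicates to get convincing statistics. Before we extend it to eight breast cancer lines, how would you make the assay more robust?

I'd concentrate on reducing variation between preparations, after piloting the harvest and treatment to look for a larger response. Needing five replicates for a 1.6-fold effect is normal for DRIP, but differences between lines will be harder to detect than the induction itself.

1. Find the noisy step. Run three IPs from one digested preparation and compare their spread with that of your biological replicates. Similar scatter points to the IP or qPCR, while tight agreement points to culture, treatment or extraction.

2. Standardize the harvest. Use cells at 60 to 70% confluence and stagger dosing so that every dish has the same interval to lysis. Top1 complexes reverse within minutes of drug removal, but immediate SDS lysis leaves nicks that probably let induced hybrids unwind during extraction. If you lyse directly, compare that with a PBS rinse and 15 minutes in warm drug-free medium, each with a matched vehicle. That interval is a starting point for SN-38, so test it in two lines and adopt it throughout if induction improves. Detaching, washing and pelleting may already provide it.

3. Optimize timing and dose. Try 0.1 and 1 µM SN-38 for 10, 30 and 60 minutes in two lines, since induction can peak early. Dilute single-use DMSO aliquots just before dosing, because the active lactone hydrolyzes in medium.

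4. Add a spike-in. A fixed amount of synthetic hybrid or Drosophila genomic DNA, added before taking the input, lets you correct for IP recovery, though not for extraction losses. Keep DNA mass constant and reserve one S9.6 lot for the panel.

5. Choose the readout in advance. Average the log fold changes at three or four responsive loci expressed in all eight lines, and include a negative locus and RNase H controls. Use each sample's own input to account for copy number, and avoid dividing by the negative locus, which adds noise.

6. Keep the design paired. Process vehicle and drug together, spread each line's replicates across days, and analyze log values with experiment as a block. Compare lines using the interaction between line and treatment.

Try the paired log analysis on your existing data first, since it may recover power for free. If the standard deviation of your log2 ratios is about 0.3, four replicates give roughly 80% power to detect the induction. If it stays nearer 0.4, keep five, and save any further replicates for the most informative lines.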